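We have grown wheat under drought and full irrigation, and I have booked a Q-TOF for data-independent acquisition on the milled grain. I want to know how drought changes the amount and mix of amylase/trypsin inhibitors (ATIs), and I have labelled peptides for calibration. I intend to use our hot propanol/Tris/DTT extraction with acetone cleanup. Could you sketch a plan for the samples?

A quick run would probably understate summed ATI and exaggerate the share of CM types. Your preparation captures nearly all bulk protein, yet it recovers less 0.19, 0.53 and WASI than ammonium bicarbonate does, while CM recovery is broadly similar. No acquisition mode or peptide standard repairs that.

Start by preparing replicate flours from both treatments with your procedure and the following one. Compare individual ATIs, because laboratories do not all agree on which extraction wins.

Give 50 mg of flour two 30-minute extractions at room temperature, each in 0.5 mL of 50 mm-scale buffer, specifically 50 mM ammonium bicarbonate at pH 7.8. Vacuum-dry the combined supernatants and take them up in 1:1 Tris (pH 8.5) and 1-propanol. Spike in the standards, reduce, alkylate, dry and leave overnight with trypsin.

If bicarbonate performs as expected, use it throughout. Check peptide assignments manually, since 0.19 and 0.53 are nearly identical. Report ATI per gram of flour and per total protein, because drought can shift protein content.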